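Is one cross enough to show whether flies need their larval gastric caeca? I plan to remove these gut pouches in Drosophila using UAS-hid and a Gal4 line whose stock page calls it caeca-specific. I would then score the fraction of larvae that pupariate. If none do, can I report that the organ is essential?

No. Catalogued salivary gland drivers such as AB1-Gal4 leave no larvae alive with hid, seemingly through expression in vital tissues. Yet one unheated hsp70-Gal4 insertion removes those glands and allows pupariation. Your driver could mislead you similarly.

Cross it to UAS-GFP.nls alone and inspect each instar for nuclei outside the caeca, since hid can eliminate those telltale cells. In parallel, cross it to hid plus the reporter, confirm organ loss, and count puparia from about 50 hatchlings. If expression strays or nothing survives, switch to another caecal driver before calling the organ essential.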